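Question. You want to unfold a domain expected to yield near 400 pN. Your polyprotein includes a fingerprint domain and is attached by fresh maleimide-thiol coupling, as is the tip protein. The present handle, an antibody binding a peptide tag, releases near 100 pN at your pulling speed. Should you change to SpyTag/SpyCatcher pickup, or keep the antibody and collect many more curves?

Model answer. Multiple tethers are the obvious worry with permanent pickup, but the fingerprint lets us reject them.

The change also turns repeatedly loaded attachments into ones used once, which matters if the old force limit relied on their being strengthened in service. With a very strong reversible handle, maleimide anchors probably gain strength through force-driven ring hydrolysis, and going covalent can then lower the maximum.

For that loss to appear, however, the old handle must reach forces at which anchors fail. This antibody releases near 100 pN, far below the strength of even a ring-closed adduct. The handle is the limiting link, and more curves will rarely get past it. Change to SpyTag/SpyCatcher, keep the usual coupling, and analyse the fingerprinted single tethers for unfolding near 400 pN.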